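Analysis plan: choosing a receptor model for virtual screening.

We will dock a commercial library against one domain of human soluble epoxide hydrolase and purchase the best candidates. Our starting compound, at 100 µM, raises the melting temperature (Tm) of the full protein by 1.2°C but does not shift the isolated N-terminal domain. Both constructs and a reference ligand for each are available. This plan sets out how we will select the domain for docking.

Docking will rank molecules against any surface supplied, so a mistaken site would misdirect every purchase. We will not select the C-terminal domain from the present data, because weak detergent binding can also yield a 1–2°C shift that is lost on truncation.

The first analysis will compare the compound with 100 µM CHAPS detergent on both constructs, alongside vehicle and reference ligands in matched buffer and DMSO. We will report Tm minus vehicle Tm with replicate uncertainty. Matching profiles will count as inconclusive about location. Because published detergent effects conflict and include both increases and decreases, the analyst must determine their direction and size under our conditions.

The deciding analysis will be a surface plasmon resonance series, diluted twofold from about 200 µM where soluble, with positive controls. We will fit response to R = Rmax × C/(Kd + C) and require a plateau within the one-site limit, which is immobilized protein response × compound mass/protein mass. Dilution-corrected titration calorimetry will check stoichiometry.

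Docking will begin only when saturation, stoichiometry, and the construct comparison agree. Otherwise, the site will remain unassigned and purchasing will wait.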